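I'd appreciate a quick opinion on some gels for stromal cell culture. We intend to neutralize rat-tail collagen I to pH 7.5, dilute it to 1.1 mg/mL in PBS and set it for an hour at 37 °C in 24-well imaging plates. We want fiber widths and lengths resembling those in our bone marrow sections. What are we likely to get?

Whenever a protein assembles in dilute buffer, it may build something smaller than it does in packed surroundings. Collagen is at its finest without a crowder. To get long, thick bundles, you would use 8 kDa PEG at 100% volume occupancy, since neither larger PEG nor gelling at 4 °C goes as far.

Fine fibers are a mismatch only when the tissue's are coarser, however, and your tissue is marrow. Its fibers are under 0.5 µm wide and up to about 20 µm long, which is just what uncrowded collagen resembles.

Expect a fine network of suitable dimensions. Cast it in PBS as planned, leave it for the hour at 37 °C, then add medium and seed your cells.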